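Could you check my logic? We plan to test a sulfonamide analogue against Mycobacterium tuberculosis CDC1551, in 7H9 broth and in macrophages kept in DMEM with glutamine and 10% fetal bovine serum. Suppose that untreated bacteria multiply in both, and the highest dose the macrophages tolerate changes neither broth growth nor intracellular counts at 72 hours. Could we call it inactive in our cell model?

My first question about any negative is whether the test left out something the drug relies on in use. A weakness that appears only under a particular pressure stays hidden without it.

For your strain, that pressure is vitamin B12. CDC1551 has a defective MetH methionine synthase, and B12 represses the backup, MetE, trapping folate and making sulfonamides much more potent. Since 7H9 lacks the vitamin, broth alone could undersell your compound.

That error requires B12 to be missing from the deciding experiment, however, and your serum supplies it. You will have tested the compound in the very conditions your claim concerns. So yes, given reproducible counts, report it as inactive against CDC1551 in this model at tolerated doses over 72 hours, and move on to the next analogue.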